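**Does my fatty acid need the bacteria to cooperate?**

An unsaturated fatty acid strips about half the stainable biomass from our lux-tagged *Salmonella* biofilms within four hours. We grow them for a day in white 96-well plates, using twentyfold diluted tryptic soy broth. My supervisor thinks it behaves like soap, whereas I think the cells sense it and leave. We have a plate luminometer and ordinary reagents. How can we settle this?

**Best answer**

Most people add 0.02–0.2% sodium azide, but that can leave biofilm cells responsive, falsely favoring the soap explanation. Expect to need nearer 6% (w/v) for 2 hours. That estimate has limited support, so test 0.5–10%, following luminescence every 15 minutes. Pretreat with the lowest concentration that keeps wells dark, then compare fatty acid with vehicle, both in continued azide and after washout. Azide alone should leave biomass attached. Dispersal that stops and then recovers supports your explanation. Azide is potentially lethal, so use a fume hood and remove it before adding acid.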